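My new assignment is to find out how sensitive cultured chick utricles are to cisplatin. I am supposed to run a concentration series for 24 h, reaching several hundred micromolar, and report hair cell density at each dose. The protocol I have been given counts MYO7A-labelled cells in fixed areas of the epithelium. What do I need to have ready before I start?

First I need a way to see a hair cell that has stopped staining. Cisplatin at very high doses makes MYO7A all but vanish from neonatal mouse cochlear explants while leaving nearly all their hair cells in place. It is an open question whether chick utricles do the same, so I cannot read a blank patch as death.

Phalloidin and Hoechst are cheap, and I will put them on every sample. From confocal stacks I will make two counts of each field, one of MYO7A-positive cells and one of hair cells recognised by their actin structure and an intact nucleus. Controls get both counts too, so that I can tell a drug effect from an ordinary difference between scoring rules. I will compare dose by dose, since agreement at a low concentration does not vouch for a high one.

Where the counts match, MYO7A is adequate. Where treatment pushes the structural count above the MYO7A count, I will report the structural density and confirm it in parallel utricles given 24 h without drug.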